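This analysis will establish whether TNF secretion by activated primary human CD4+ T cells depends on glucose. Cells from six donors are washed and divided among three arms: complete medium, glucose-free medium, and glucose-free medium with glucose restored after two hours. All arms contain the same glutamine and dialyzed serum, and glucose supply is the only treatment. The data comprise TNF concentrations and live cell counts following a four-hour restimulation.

The natural first analysis is a within-donor comparison of TNF per live cell, and we will use it. For each donor, we will calculate log(TNF without glucose/TNF in complete medium), average these values, and report the back-transformed mean with its 95% confidence interval. The restored arm will be handled identically, with viability reported alongside.

Such a comparison can mislead when a transporter inhibitor stands in for glucose removal. In this cell type, WZB117 reduces oxygen consumption from 1 µM, although complete glycolytic blockade requires roughly 100 µM. A tolerated dose can therefore overstate glucose dependence, and a selective dose may not exist. Findings vary among laboratories, so anyone using the drug should titrate it against oxygen consumption and acidification together.

Our arms differ only in glucose supply, so there is no inhibitor to act off-target. Any respiratory change is itself a consequence of glucose availability, and no titration is needed. A decrease in TNF that reverses on restoration will be interpreted as glucose dependence under these culture conditions.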